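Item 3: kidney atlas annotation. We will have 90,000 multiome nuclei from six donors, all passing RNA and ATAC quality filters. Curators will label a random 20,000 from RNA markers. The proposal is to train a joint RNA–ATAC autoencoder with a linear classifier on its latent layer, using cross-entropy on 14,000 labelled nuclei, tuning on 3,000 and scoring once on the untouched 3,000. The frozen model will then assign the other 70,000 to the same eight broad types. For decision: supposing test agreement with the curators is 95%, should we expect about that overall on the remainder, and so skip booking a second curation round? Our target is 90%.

The 95% would be the fraction of 3,000 held-out nuclei on which the frozen model matches the curators. You want it to predict how often the model would match those curators on the other 70,000. That follows if the test nuclei had no influence on the model and represent the remainder.

Training and tuning have their own sets, and the test is scored once, so overfitting or repeated selection would not inflate the result. The labelled nuclei are a random draw from the same 90,000, so they are not a handpicked set of easy cases. All nuclei pass both quality filters, which means the model will not encounter a remainder with missing ATAC data or systematically poorer RNA. Sharing donors between training and testing would matter for a claim about new donors, but the 70,000 come from these same six.

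There is some circularity in labelling from RNA and then predicting partly from RNA. It means the score cannot establish that the curators are biologically right, or that ATAC contributes anything. Neither is required here, because the model's job is to extend their labelling. Likewise, a rare type could fare worse than the average, but your target is overall agreement, and rare or ambiguous nuclei enter the test in roughly their true proportions.

What remains is sampling error. At 95% of 3,000, the standard error is about 0.4 percentage points, giving a 95% confidence interval of roughly 94.2% to 95.8%. Put another way, you would have seen 150 disagreements where a model performing at your 90% target would produce about 300. Chance is not a credible explanation for that gap, and variation across the 70,000 adds very little uncertainty.

If the test returns 95%, expect about 95% overall on the remainder, assign them with the frozen model, and skip booking the second curation round.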